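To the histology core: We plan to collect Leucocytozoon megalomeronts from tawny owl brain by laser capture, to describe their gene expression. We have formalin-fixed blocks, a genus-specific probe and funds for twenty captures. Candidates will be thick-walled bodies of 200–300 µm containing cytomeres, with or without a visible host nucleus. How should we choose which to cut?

Thanks for writing before you cut. Your candidates are defined by their contour, in a tissue with other rounded, walled compartments. Selecting that way admits whatever else has the same profile, because a boundary doesn't reveal what made it. Pollen counters meet this when stained blobs, probably leaked cytoplasm, get tallied as viable grains.

Your unwanted objects would be blood vessels stuffed with ordinary meronts, which can show the size, wall and cytomeres that you describe. Capture those, and you would publish meront transcripts as a megalomeront profile. Your probe would label both.

Please let us establish what each wall is first. We will cut neighbouring 2 µm sections for H&E and alpha-smooth muscle actin, starting with clone 1A4 at 1:500 and adjusting it on normal vessels. We will also look for host cells lining the wall, erythrocytes within an intact wall, and vascular branches. Several signs must agree before we call a cluster, since capsules can express actin too. Capture as megalomeronts only those that occupy one host cell with a central body, its greatly enlarged nucleus, which may take further levels to find. Leave unresolved candidates out.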